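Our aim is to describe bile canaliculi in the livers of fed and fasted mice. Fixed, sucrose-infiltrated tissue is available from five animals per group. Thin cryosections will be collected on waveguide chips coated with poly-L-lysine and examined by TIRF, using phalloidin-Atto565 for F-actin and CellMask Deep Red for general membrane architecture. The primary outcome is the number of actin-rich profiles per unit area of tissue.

Profiles will be counted only in sections never exposed to CellMask. On waveguides, combining it with either Atto565 or Atto647N phalloidin creates dense bright spots that could be scored as canaliculi. Membranes will therefore be stained in the next section, on a second chip with separate solutions, and regions matched by nuclear staining. That chip will be illuminated through the waveguide before acquisition until background from surface-bound dye stabilizes. Because the size of the counting bias is unknown, we will apply no correction factor and will verify that bare waveguide beside each actin section is spot-free.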